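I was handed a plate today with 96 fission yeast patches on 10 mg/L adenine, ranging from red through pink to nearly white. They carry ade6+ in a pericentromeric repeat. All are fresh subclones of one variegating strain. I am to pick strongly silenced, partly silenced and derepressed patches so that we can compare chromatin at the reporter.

I will sort the patches by colour and take several each of red, pink and white, judging them on the same plate at the same age.

I did pause over the pink ones. In a deletion library, intermediate colour is a poor guide to silencing genes, possibly because many of the deleted genes affect pigment in other ways. There I would score growth without adenine in four classes and keep the best two, whatever their shade. But these patches are subclones of one strain. There is no collection of different deletions to shift the pigment, and the variation should reflect how much of each patch has the reporter switched off. That is just what I have been asked to sample, so the usual reading applies.

I will photograph the plate, record my picks and grow them briefly with adenine, so that I do not select for expression. Since these states can switch, I will also plate a little of each culture on low adenine at harvest to see what mixture went into the chromatin preparation.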